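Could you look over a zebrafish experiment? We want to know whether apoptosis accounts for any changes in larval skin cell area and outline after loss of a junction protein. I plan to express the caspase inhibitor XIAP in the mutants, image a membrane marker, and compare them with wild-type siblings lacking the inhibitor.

Your outlines will reflect both the mutation and anything the inhibitor line does. In adult Drosophila intestinal stem cells, one line expressing the related inhibitor DIAP1 enlarges cells by itself, and larger cells are more convoluted. Whether this extends to XIAP in fish isn't established, so don't assume neutrality.

Raise and image XIAP-only siblings from the same line alongside the others, and check their areas against wild type. For shape, try comparing similarly sized cells, keeping the all-cell analysis too. Make those XIAP-only fish your reference for deciding what persists.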